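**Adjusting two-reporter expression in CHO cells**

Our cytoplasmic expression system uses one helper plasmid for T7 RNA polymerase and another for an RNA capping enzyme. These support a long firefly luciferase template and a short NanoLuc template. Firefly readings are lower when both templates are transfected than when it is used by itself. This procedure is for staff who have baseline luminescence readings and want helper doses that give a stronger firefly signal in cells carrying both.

1. Prepare baseline, extra polymerase, extra capping enzyme and both increased proportionally. A helper that seems plentiful can become limiting when its partner rises, so single additions cannot predict the combination.
2. Equalise total DNA with empty vector, because DNA load affects transfection.
3. Run each reporter separately and both together under every condition. This distinguishes competition from a general loss of expression.
4. Divide every raw reading by its matching baseline. Do this first, since more polymerase does not guarantee more protein and may give less.
5. Calculate R = (firefly together / NanoLuc together) / (firefly alone / NanoLuc alone). Values below one indicate that competition favours NanoLuc.
6. Adopt a mix only if raw firefly increases in cells given both templates. R can rise simply because the firefly-only signal has collapsed.
7. Judge technical success from baseline wells, replicate agreement and a T7-independent control. NanoLuc responds to the helpers and cannot serve that role.
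8. Replicate the pilot before setting targets. Dependence between these helpers is a possibility to test, and changes in R do not predict brightness.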